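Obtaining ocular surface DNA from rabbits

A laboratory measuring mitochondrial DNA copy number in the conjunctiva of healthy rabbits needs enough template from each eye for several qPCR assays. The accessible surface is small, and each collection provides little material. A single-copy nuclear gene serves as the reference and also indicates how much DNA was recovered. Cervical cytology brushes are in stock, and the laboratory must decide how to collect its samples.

An abrasive tool can detach cells well yet deliver little template, because contact, retention and release also matter. In healthy cats, small flocked swabs outyield cervical brushes roughly fivefold. They are therefore the sensible first candidate for rabbits, although the advantage needs confirming in this species.

Sample opposite, uninflamed eyes with the two tools, choosing sides at random, and extract identically. For the nuclear gene, subtract each rabbit's swab Ct from its brush Ct. Relative yield equals (1 + E)^(mean difference), with efficiency E expressed as a fraction. Values above one favour the swab.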